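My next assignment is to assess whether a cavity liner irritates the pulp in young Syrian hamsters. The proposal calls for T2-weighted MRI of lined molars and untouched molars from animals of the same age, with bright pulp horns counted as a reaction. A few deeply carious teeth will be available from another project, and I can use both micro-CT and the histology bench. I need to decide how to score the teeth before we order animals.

That count could blame the liner for normal anatomy. In young Sprague-Dawley rats at 7T, healthy horns are almost always bright, and mildly inflamed ones look similar. This is not established for hamsters or lined cavities, but I should look for it.

I will begin with identically acquired scans of age-matched sound and carious teeth, scored blind. Then I will stain a few sound teeth for CD43 and CD68, using antibodies that work in hamsters and a deeply carious positive control. Bright, uninflamed horns would make horn-only signal nondiagnostic here, though they would not tell me why it occurs. Otherwise, brightness still needs validating against sections before I count it.

For the lined teeth, I will measure cavity depth by micro-CT and note any brightness spreading beyond the untouched pattern. That is a reasonable description to collect, without established diagnostic accuracy. Darkening beside an exposure will not count as healing, since in carious rats it accompanies heavy inflammation.

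Mild irritation is what we need to detect, so I am making histology the primary endpoint.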